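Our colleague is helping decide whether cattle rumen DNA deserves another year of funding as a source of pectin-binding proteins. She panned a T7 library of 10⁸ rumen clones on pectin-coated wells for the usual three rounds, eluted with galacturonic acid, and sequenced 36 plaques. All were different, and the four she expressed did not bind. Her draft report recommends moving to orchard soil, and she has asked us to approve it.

Hold the funding decision and extend the existing selection to eight rounds. Her screen would probably have come out the same whether or not the library contained rare pectin binders.

Each passage over a glycan surface may improve a binder's odds only 10- to 15-fold after regrowth. From one in 10⁸, three passages yield a few copies per 100,000 phages, giving 36 picks about one chance in a thousand or less. Dividing log(target odds / starting odds) by log(fold gain) shows that six or seven passages are needed to approach 10%.

She should resume from her last amplified pool, store a sample each round, and switch blockers every two rounds. Recurring PCR products should then be sequenced and their proteins tested in a multivalent binding assay. Because support for that gain is slim, she should also follow a known binder diluted to 10⁻⁴, 10⁻⁶ and 10⁻⁸ in insertless phage.

Even then, the report should not treat the hits as a census. Extended panning can leave a handful of sequences, mostly from abundant organisms.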